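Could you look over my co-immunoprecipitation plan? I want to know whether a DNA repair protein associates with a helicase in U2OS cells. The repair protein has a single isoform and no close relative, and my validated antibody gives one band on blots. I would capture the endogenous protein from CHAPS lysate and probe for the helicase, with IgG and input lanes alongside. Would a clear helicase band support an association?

Yes, provided it is enriched over IgG. Extra controls become necessary when you want to assign a partner to one of two similar proteins. One anti-PKM2 antibody, for example, looks selective on blots yet collects PKM1 and IP3 receptors from HeLa lysate lacking PKM2. IgG cannot flag that, so isoform work needs a blot for the sister and a pulldown from bait-knockout cells.

Your bait has one isoform and no close relative, so there is no sister to take the credit from. Your usual controls are reasonable.

1. Prepare 1 mg of lysate in 1 mL for each pulldown, reserving 10 µg for each input lane.
2. Add beads carrying 0.6 µg of your antibody as a starting amount, or an equal amount of control IgG.
3. Rotate overnight at 4 °C, then wash and elute both identically.
4. Blot inputs and eluates for the repair protein and the helicase.

Go ahead as planned, and report reproducible recovery of both proteins above IgG as evidence that they associate in the lysate.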